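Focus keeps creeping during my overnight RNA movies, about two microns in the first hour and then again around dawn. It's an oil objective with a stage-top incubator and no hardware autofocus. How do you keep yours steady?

This looks like thermal drift. The first hour is the system warming up, and the dawn shift is probably the building's heating or ventilation switching on. I would tackle it in this order.

1. Warm everything for two to three hours, including the microscope and oil. Then let the mounted dish settle for 30 to 60 minutes in contact with the objective before setting focus.
2. Fit an objective heater if you can, because the oil conducts heat from the sample into the lens. Leave it on between sessions.
3. Put a temperature logger beside the stage overnight. If the dawn shift matches a temperature change, ask facilities to disable the night setback, and deflect any vents. Even a simple enclosure helps, provided camera and lamp exhausts stay outside it.
4. Clamp the dish, leave slack in tubing, and keep the chamber humidified.

With motorised focus, run software autofocus every five to ten minutes on transmitted light, which spares the RNA signal. Alternatively, take a stack with two to three microns of margin either side at 0.5 micron steps, and reduce the frame rate to offset the extra exposure.

Test the setup overnight with beads dried onto a dish. If they stay sharp while cells drift out of focus, the cells themselves are moving or rounding.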